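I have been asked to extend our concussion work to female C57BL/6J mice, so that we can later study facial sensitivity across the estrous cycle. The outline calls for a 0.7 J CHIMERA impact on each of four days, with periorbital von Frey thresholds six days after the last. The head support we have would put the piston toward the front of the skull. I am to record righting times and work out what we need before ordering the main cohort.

That head support is my first concern. In young adult males of this strain, on this device and schedule, striking bregma lowers thresholds by about 0.8 g, whereas striking some 5 mm ahead of it leaves them near sham. Righting is delayed about equally, so my righting records would not reveal a poor choice of site. I cannot assume females behave the same way, but I have good reason to check.

I will randomize a pilot to sham, bregma and our forward position, with equal energy at both sites and identical anesthesia throughout. I need external landmarks to position each head and ink on the piston to confirm contact. A blinded colleague can measure thresholds at baseline and on day six. I will compare each site with sham and put a confidence interval on the difference between sites.

If only bregma lowers thresholds, we will adopt it. If both do, the support can stay, and if neither does, I will examine placement, delivered energy and the assay. I will hold the main order until the pilot thresholds have settled the site.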